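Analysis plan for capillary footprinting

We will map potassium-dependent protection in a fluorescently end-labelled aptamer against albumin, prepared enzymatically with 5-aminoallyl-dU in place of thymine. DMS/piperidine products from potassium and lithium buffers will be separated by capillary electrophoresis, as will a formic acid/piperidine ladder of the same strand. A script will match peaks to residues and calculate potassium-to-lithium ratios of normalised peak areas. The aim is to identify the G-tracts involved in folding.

The script will align ladder peaks to A, G and aminoallyl-dU, and DMS peaks to G and aminoallyl-dU, using the known sequence. Both reactions cleave enzymatically made aptamer DNA at the analogue, as seen on gels, and a capillary will be separating the same fragments. A purine-only alignment could accept these peaks as guanines and shift subsequent positions, with both traces still agreeing.

Because some modified sites may lack a detectable peak, the alignment will permit one at each without requiring it. We will tabulate these peaks separately and calculate protection exclusively for guanines.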